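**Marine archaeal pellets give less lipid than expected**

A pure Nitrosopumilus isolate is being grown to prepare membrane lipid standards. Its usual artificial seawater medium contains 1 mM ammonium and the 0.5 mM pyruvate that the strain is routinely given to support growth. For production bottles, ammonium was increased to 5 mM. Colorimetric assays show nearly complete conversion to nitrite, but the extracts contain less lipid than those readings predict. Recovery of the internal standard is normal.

Suspect that the cells were never there. Pyruvate is spent removing the peroxide formed during ammonia oxidation. Once it runs low, division can stop while nitrite accumulates, so nitrite overstates biomass.

Provide at least 1 mol of pyruvate per 2 mol of total ammonium, which means 2.5 mM here. Count cells through the final days, and size the harvest from those counts. This ratio is a working recipe borrowed from Nitrososphaera viennensis, so check it for your isolate by counting bottles grown with and without the extra pyruvate.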